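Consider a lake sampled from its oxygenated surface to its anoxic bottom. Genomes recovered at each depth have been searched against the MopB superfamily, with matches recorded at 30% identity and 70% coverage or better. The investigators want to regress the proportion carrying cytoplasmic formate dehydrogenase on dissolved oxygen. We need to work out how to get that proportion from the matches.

Counting best matches is customary, but it admits complex I Nqo3/NuoG even when Nqo3 references are present. Scores sum over hundreds of positions. Both proteins inherited the same domains, so the ligand that NuoG lost contributes little. Hits therefore mix enzymes with NuoG, whose frequency in aerobes could create an oxygen trend.

It follows that every hit, regardless of score, must be aligned and read at the metal-ligand position defined by a known structure. Regress the fraction of genomes with cysteine or selenocysteine there, first omitting and then including unresolved candidates.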